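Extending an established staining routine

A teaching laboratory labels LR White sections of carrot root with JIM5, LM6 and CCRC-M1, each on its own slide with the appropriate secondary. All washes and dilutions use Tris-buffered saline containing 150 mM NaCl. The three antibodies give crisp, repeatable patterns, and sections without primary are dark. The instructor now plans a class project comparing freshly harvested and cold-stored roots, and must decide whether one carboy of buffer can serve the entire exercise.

One carboy will do. Separate buffers are called for when a mixed panel would otherwise share the 500 mM NaCl common in CCRC protocols. Rat LM and JIM antibodies can label unreliably at that strength, so their washes and secondary dilution are moved to 100 mM. This laboratory works at 150 mM, an ordinary saline concentration, and its rat antibodies already perform well. The 100 mM figure is a working value drawn from limited experience, and it gives no reason to alter a successful TBS routine.

Have the students block, apply primary, wash, apply secondary and wash again exactly as before. Fresh and stored roots should be processed side by side, with the same antibody lots, dilutions and times. Each batch should include a section from a block known to label and a no-primary control. Use one exposure per antibody across both groups, and record the buffer recipe. Provided the controls behave, a difference that recurs across independent roots can be read as a change in accessible epitope during storage.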